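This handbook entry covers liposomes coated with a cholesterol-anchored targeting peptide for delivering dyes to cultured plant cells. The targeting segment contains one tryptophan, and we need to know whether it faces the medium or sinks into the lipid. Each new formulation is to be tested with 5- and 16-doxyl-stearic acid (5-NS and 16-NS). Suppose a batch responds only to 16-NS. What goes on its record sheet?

1. Assign no depth. Lipid-tagged, self-assembling, PEG-linked VIKI peptides give this pattern with POPC while their tryptophan stays at least partly exposed. For our construct, it establishes neither burial nor exposure.
2. Measure water access with acrylamide, because it enters bilayers poorly. Titrate 5 μM peptide with and without 0.5 mM POPC vesicles, including untagged peptide. Excite at 290 nm and fit I0/I = 1 + Ksv[Q].
3. Compare emission centers of mass using 10 μM peptide in 2 μM dodecyl maltoside, with and without 2 mM POPC, because burial usually shifts emission blue.
4. Confirm binding, since both readouts include free peptide. Titrate peptide into di-8-ANEPPS vesicles, with solvent and free-cholesterol controls. Interaction lowers the 455/525 nm excitation ratio at 670 nm emission.
5. If steps 2 and 3 conflict, add 16-NS to peptide alone. Quenching shows access without a bilayer, so isolate the liposome-bound peptide and repeat.
6. Enter the binding result, and write "at least partly exposed" when Ksv keeps most of its buffer value and emission shifts red.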